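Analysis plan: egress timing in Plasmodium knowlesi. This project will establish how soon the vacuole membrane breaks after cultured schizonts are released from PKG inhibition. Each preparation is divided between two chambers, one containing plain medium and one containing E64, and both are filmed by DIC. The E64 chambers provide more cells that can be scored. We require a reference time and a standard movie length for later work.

Both quantities will come only from the plain-medium chambers, timed from washout. E64 can postpone the vacuole rupture and poration that it permits, about twofold in P. falciparum, so using or pooling those chambers could inflate the reference time and misplace the window. We will record a pilot to about 30 minutes and adjust the length to the E64-free distribution. E64 chambers will be analysed separately, to show whether vacuole rupture still occurs. Because findings vary among laboratories and may not transfer between species, we will check for the delay within each preparation.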